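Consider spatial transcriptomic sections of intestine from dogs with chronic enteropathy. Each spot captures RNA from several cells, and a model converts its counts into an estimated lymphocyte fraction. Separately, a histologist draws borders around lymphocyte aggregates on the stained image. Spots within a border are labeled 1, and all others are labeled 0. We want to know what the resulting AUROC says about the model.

A zero arises either from sparse lymphocytes or from an overlooked aggregate. Let f be the overlooked fraction of zeros. A perfect detector ranks marked positives above true negatives always, but above overlooked positives only half the time. Therefore, AUROC ≈ (1 − f) + f/2 = 1 − f/2. A model that overlooks the same aggregates can score higher.

Separating the two kinds of zero requires fresh observation. Have another histologist blindly grade shuffled crops of high-scoring unmarked spots, random spots, and marked spots. If the first group exceeds the second and resembles the third, the borders probably omitted aggregates.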